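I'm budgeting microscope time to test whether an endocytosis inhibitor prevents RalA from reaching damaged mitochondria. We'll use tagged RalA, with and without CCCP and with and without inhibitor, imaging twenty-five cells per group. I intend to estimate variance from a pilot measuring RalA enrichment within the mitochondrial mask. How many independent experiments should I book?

Any sample-size calculation inherits the assumptions of its score, and yours recognises delivery only when the cargo ends up inside an outline. When a signal depends on something beyond the process itself, it can be absent in every repeat although the process is working. Replicate plates can all show no plaques for a phage that does reproduce in the bacteria, because plaques also need sustained spread through agar.

Your mask has a comparable blind spot. CCCP tends to bring Ral into puncta adjacent to mitochondria, largely outside the outline. The uninhibited response could look negligible, leaving nothing for the inhibitor to reduce. You might book many sessions and still wrongly conclude that endocytosis is irrelevant.

Spend the first session on intensity profiles across mitochondria in all four groups. If peaks are offset, use a sliding-window proximity index for every group, so that neighbouring signals earn credit. Try windows of 4, 8, 16 pixels and upward on pilot controls, then lock the size that best separates them. Estimate the effect and between-experiment variance of that index on fresh controls, and calculate your bookings from those, counting each independent experiment's mean as one replicate.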